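A vesicle researcher would naturally assume that RNA in a vesicle pellet came from inside vesicles. In infected cultures, however, virus particles sediment too, and their RNA swells the apparent cargo. Moderate heat with an RNA-digesting enzyme clears the viral contribution before collection.

Someone measuring bacteriophage uptake might similarly assume that phage recovered from washed mammalian cells had entered them. Some is merely attached to surface sugars, and must be competed off with soluble sugar. In both cases, whatever accompanies a container gets recorded as its contents.

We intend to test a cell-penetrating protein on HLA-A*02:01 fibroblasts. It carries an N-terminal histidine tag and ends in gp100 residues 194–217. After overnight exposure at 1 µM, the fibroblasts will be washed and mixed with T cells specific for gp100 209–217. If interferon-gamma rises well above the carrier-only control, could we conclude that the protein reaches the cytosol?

The T cells report displayed epitope without revealing where it has been, so material that stayed outside could be scored as delivered. The cytosol corresponds to the vesicle interior, and externally loaded fusion to the accompanying virus or attached phage. A positive result could therefore make an ineffective carrier look successful, and would not establish entry.

Antibody fusions that finish at an epitope's C-terminal anchor can load surface MHC-I directly. Ours finishes that way too, although for this carrier and epitope the artifact remains a suspicion. Whereas virus and phage can be cleared from the sample, this background has to be designed out.

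1. Expose cells for 3 hours at 4 °C. Activation would point to surface loading.
2. Extend the fragment to residue 230, giving 13 native downstream residues.
3. Screen other tails alongside it. Seven is the minimum for processing in the antibody system, and 13–16 is best, but these are only starting points here.
4. Select the strongest fusion that is negative in the cold and positive after 18 hours at 37 °C.
5. Before claiming delivery, verify that knocking out the peptide transporter TAP substantially reduces the response.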